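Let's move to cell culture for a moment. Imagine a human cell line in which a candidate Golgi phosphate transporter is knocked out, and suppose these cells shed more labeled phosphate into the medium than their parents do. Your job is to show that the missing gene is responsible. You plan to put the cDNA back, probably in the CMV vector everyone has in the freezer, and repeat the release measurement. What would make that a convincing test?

Put the gene back under its own promoter. Check that its expression is near the parental level, then measure release from parental, knockout and restored cells side by side.

Why go to that trouble? Because too much of a transporter can look like none at all. Arabidopsis without the Golgi transporter ERD1A loses about twice the usual phosphate. Drive ERD1A very hard and the plants grow well again, but they lose two to three times the usual amount. Use the native promoter and release is normal. Nobody can yet tell you that animal cells behave this way, but if yours do, the CMV vector could make you reject the right gene. You can check separately by overexpressing it in parental cells, with an empty vector and an unrelated solute as controls.

Is the native promoter guaranteed to work here? No. It works for ERD1A in Arabidopsis, and your cloned promoter may not even reproduce normal expression. So verify the level, and base your verdict on efflux from cells that match it.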